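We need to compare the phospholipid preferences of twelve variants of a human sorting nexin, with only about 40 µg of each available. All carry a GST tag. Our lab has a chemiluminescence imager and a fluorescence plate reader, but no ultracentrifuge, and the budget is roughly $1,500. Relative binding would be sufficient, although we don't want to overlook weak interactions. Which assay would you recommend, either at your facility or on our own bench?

I'd use a plate-based liposome binding assay on your own bench. It gives comparable numbers across twelve variants, and bilayers are more trustworthy than dried lipid spots.

- Make PC liposomes with 5% test phosphoinositide or 20% PS or PA, plus 1% biotin-PE. Sonication will do.
- Capture them on blocked streptavidin plates, without detergent throughout.
- Add 50 µL protein at 100 nM, wash quickly, and detect with anti-GST-HRP and a fluorogenic substrate. Ten lipid conditions in duplicate use about 7 µg.
- Retest negatives at 500 nM, since washing loses weak binders. Include GST alone and PC-only controls.

Price the phosphoinositides first. If they stretch the budget, screen wild type on commercial lipid strips at 1 µg/mL and buy only the hits plus PI3P, though this could miss changed specificities. Pre-blocking might hide weak spots, so compare a pre-blocked strip with one put straight into fresh blocking buffer containing the protein.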